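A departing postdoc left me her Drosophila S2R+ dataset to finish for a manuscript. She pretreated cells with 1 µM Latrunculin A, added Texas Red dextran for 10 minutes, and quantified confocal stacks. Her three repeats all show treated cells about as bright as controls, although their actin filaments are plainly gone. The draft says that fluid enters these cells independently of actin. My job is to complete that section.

Ten minutes is a long time to leave dextran on S2R+ cells. They can release around two fifths of a load in half that time, so her images reflect exit as well as entry. Latrunculin suppresses both. Entry could be down by more than half while retained dye makes up the difference, and neither her repeats nor the actin staining would reveal it.

As a rough check, suppose the efflux constant is 0.2 per minute. A drug that halved entry and stopped exit would match controls near 1.6/k, or 8 minutes, which is uncomfortably close to her time point.

What the section needs is a 1-minute pulse at 1–2 mg/mL, timed dish by dish, alongside pulses of 3, 5 and 10 minutes, with drug exposure fixed at 30 minutes overall. It also needs a dye-free chase of cells loaded for 2 hours without drug, then split between latrunculin and vehicle and sampled frequently for 5 minutes.

If an early gap closes and treated cells empty more slowly, her conclusion reverses. For now, I can only write that net accumulation was unchanged.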